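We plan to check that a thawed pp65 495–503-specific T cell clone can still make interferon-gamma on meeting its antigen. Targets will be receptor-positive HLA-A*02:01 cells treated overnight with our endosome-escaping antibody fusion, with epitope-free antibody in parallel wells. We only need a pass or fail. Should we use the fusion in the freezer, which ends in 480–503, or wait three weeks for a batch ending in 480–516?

Most people would worry about the clone reacting to the targets themselves, but your epitope-free wells cover that.

The design does resemble one in which material on a cell's exterior gets mistaken for material that went in. A fusion stopping at 503 offers a ready-made epitope C-terminus and can load surface MHC-I directly. It therefore overstates cytosolic delivery, which is why delivery assays need the 13 further native residues.

That mistake requires a claim about entry, though, and your question concerns only the T cells. Much of your epitope may well load from outside, but an antigen-dependent response shows that the clone works whichever route supplied the antigen. Use the frozen 480–503 fusion at 0.2–1 µM, and pass the clone if it responds clearly above the control wells.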